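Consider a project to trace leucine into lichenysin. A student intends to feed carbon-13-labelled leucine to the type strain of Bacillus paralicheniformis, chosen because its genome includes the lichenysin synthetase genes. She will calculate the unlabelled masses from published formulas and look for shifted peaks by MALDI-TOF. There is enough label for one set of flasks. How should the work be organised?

A Bacillus strain can possess a lipopeptide gene cluster and give no trace of the product in its spectrum. Type strains are no exception: B. licheniformis DSM 13 shows no lichenysin, although other members of its species do. The student's strain may well be a producer, but its genome cannot settle that. Were she to begin with the label, missing peaks could be mistaken for a failed extraction, and unrelated peaks for shifted lichenysin.

The work therefore begins with an unlabelled run, whose essential feature is a chemically confirmed lichenysin producer grown at the same time.

1. Inoculate the two strains into separate flasks of Landy medium and incubate at 30°C, matching the conditions intended for labelling.
2. Sample each flask at 24 and 72 hours, keeping both pellet and supernatant. Lichenysin is found in both, unlike its relative pumilacidin, which is seen chiefly in surface extracts.
3. Suspend a loop of cells in 50 μl of 50% acetonitrile with 0.1% trifluoroacetic acid, vortex for 15 minutes and centrifuge.
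4. Analyse extracts and supernatants separately with cyano-hydroxycinnamic acid matrix, in positive reflector mode over m/z 400–3500.
5. Fragment every proposed lichenysin ion. Supernatant signals at m/z 883.4, 905.4 and 921.4 are characteristic of bacillibactin and say nothing about lipopeptide production.

If neither strain shows lichenysin, the culture and measurement procedures need attention. If the producer alone shows it, the result for the type strain is "not detected under these conditions". Its identity should then be checked by protein fingerprinting, and its annotation limited to the compounds observed.

The student should keep the labelled leucine sealed until this run is complete. She should spend it on the type strain if that strain yields verified lichenysin, and otherwise on the confirmed producer.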